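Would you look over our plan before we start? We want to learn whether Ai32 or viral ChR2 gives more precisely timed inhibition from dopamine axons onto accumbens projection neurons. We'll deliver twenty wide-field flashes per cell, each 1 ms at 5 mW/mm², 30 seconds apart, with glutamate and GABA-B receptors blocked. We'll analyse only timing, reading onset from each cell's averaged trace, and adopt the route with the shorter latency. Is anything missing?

Rundown is the familiar concern with these currents, but you are analysing only timing, which can hold steady while amplitude falls by about a third.

The difficulty is that you want to know how repeatable an event is, and are measuring how soon it comes. Those are separate properties. A wait that recurs unchanged on every trial makes a response later and no less exact, and an average hides the trial-to-trial differences that would tell you so.

In your slices, that wait probably comes from Ai32 axons having less ChR2 and taking longer to reach threshold. Your rule would very likely pick the virus and label Ai32 imprecise. You would then commit to surgery on every mouse for an advantage that you had never measured.

With strong, brief, wide-field light at this connection, expect Ai32 to shift the mean latency while jitter stays about as low as with the virus. Keep your stimulation, but change the analysis before running. Find the onset in each of the twenty sweeps, and use their standard deviation as that cell's jitter. Plot latency against sweep number, because drift would inflate it. Compare the per-cell means and standard deviations in separate Mann–Whitney tests, with confidence intervals, since small jitter differences haven't been excluded. Then judge precision on the standard deviations alone.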